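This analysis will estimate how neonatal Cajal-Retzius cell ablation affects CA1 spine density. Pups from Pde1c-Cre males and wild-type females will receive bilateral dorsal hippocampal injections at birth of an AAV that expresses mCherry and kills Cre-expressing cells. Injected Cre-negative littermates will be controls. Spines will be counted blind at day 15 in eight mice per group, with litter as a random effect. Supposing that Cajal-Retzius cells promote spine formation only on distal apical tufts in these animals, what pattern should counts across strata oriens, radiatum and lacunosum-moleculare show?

Let's draw a CA1 pyramidal cell, with basal dendrites in oriens, the apical trunk and obliques in radiatum, and the tuft in lacunosum-moleculare, where the Cajal-Retzius cells sit. Both groups share the litter, anaesthesia, needle and virus, so those effects should largely cancel. The mothers are wild type, so maternal genotype doesn't differ either. What remains is mainly the death of infected cells that express Cre.

That makes us ask whether the right cells die, since mistargeting would not cancel. To change the pattern, Cre would have to remove an appreciable share of pyramidal cells, interneurons or their inputs. Pde1c is a marker of Cajal-Retzius cells at this age, and local injection largely spares Cre-expressing cells elsewhere. Earlier embryonic Cre activity is also irrelevant, because the virus only arrives at birth. Substantial loss of the wrong cells is therefore unlikely. Missing some Cajal-Retzius cells is likely, but that would shrink the tuft effect without moving it to another layer. Staining spare sections for p73 would tell us how much ablation our estimate represents.

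We also have dying cells in only one group, right beside the tufts, so debris clearance or a thinner layer could bias the comparison. However, these are small, fairly sparse cells, many of which normally die and are cleared after birth, so inflammation sufficient to strip spines at day 15 is unlikely. Counting spines per micrometre of dendrite, with layers identified anatomically, keeps layer thickness out of the denominator.

Under the stated supposition, we should see lower spine density in lacunosum-moleculare in Cre-positive mice, with oriens and radiatum about the same as in their injected littermates. Because the layers have different baseline densities, we compare each with its own control and test the genotype-by-layer interaction, nesting mice within litters. The tuft deficit should be partial and may understate the effect of complete ablation.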